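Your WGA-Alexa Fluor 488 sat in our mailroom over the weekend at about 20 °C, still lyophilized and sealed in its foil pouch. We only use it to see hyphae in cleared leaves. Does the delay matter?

No, it should be fine. Lyophilized WGA-Alexa Fluor 488 tolerates a few days at room temperature, and the sealed foil kept out light and moisture. Put it at −20 °C until you need it.

- Let the vial reach room temperature before opening, spin it briefly, and dissolve at 1 mg/mL in PBS.
- Freeze small aliquots in the dark to avoid repeated thawing.
- Start at 10 to 20 µg/mL in PBS with 0.02% Tween 20, vacuum infiltrate, and stain for 30 to 60 minutes in the dark, or overnight at 4 °C for thick leaves.

Include a known infected leaf in the first batch. If staining is faint, poor penetration or leftover clearing solution is much likelier than the weekend, so rinse well in PBS beforehand, particularly after KOH.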